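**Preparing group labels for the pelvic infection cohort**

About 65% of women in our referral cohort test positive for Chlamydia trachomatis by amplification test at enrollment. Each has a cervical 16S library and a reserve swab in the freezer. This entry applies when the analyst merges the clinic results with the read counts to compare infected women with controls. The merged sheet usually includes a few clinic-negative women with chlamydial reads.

Retest these women before accepting them as controls.

1. Keep their reads. Swabs can miss infection despite excellent detection limits, and at our prevalence, 95% clinical sensitivity leaves roughly one negative in twelve infected.
2. Run replicate chlamydia-specific qPCR on separately extracted reserve swabs, which bypasses contamination of the original extract.
3. Include blanks and women negative by both methods, since similar positivity there undermines confirmation. Expect most discordant cases to confirm, although evidence is limited.
4. Reclassify confirmed women to keep infections out of the controls. Save their original labels for a sensitivity analysis.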